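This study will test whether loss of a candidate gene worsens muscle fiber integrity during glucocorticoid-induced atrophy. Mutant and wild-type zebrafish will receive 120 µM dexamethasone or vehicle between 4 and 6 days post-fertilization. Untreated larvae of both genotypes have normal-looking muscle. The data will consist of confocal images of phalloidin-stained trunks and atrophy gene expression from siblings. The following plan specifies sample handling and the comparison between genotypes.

The primary comparison will use larvae challenged with heat immediately before fixation. Without this step, both genotypes may appear undamaged despite active atrophy genes, probably because sedentary larvae seldom strain their weakened fibers.

1. We will split each genotype and treatment into heated and unheated arms, with at least 20 larvae per group across three independent experiments. Larvae will not be warmed before dosing, which can protect them.
2. Because the settings rest on limited evidence, a pilot will seek mild damage in treated wild types and nearly intact vehicle controls. Deaths or severe damage throughout will prompt a shorter challenge. If nothing detaches, we will confirm fbxo32 and trim63a induction in unheated siblings before intensifying it.
3. At the end of treatment, heated arms will swim freely, without anesthetic, at 39 °C for 1 hour. We will measure the medium's temperature and match volumes and timing. Unheated arms will remain at 28.5 °C.
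4. We will compare swimming during heating, since a sluggish mutant could appear falsely resistant.
5. We will record deaths, then apply 0.2 mg/mL tricaine and promptly fix in 4% paraformaldehyde at 4 °C for at least 18 hours.
6. After staining, a blinded observer will count detached fibers per larva, recognizing them as curled stumps with gaps at somite boundaries.
7. Counts will be classed as 0, 1–6, or 7 or more. We will compare heated, drug-treated genotypes by chi-square test, or by an exact test if counts are sparse.
8. Damage in heated, vehicle-treated mutants will indicate fragility independent of dexamethasone. If fibers already detach at rest, we will use the unheated comparison and drop the challenge.

Findings from heated arms will be reported as susceptibility to detachment under heat challenge, because this design cannot separate swimming strain from direct heat stress on proteins.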